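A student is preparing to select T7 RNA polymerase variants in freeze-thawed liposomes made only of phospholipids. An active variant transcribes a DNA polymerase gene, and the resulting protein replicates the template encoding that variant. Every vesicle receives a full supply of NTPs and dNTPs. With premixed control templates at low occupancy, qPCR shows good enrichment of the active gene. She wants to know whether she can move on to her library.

**1. When can a standard membrane undermine such a selection?**

It can when replication depends on a small product, such as a nucleotide, that escapes to inactive neighbors. That calls for trying about 30 mol% cholesterol and testing mixtures of separately loaded liposomes.

**2. Does that apply here?**

No. Nucleotides are supplied to everyone, and the advantage comes from RNA and protein, which remain enclosed.

**3. What should she do?**

She should keep her membrane, load the library at the same low occupancy, add DNase outside and select over several rounds.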